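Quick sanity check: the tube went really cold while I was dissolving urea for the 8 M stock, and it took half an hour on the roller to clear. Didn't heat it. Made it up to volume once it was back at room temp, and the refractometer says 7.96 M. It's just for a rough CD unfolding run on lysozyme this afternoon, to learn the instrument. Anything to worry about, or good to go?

You're good to go. Urea absorbs heat as it dissolves, so a cold tube and half an hour on the roller are normal, and leaving it unheated keeps cyanate formation down. Just use 7.96 M when calculating your dilutions.

For the run, about 0.2 mg/mL protein in a 1 mm cell is a good start. Follow 222 nm, since concentrated urea absorbs too strongly below about 210 nm, and subtract matching blanks.

Hen lysozyme is stubborn in urea at neutral pH and room temperature, so don't blame the stock or the instrument if it barely unfolds. For a fuller transition, work at around pH 2 to 3, checking the pH with the urea present, or use guanidinium chloride up to 6 M.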